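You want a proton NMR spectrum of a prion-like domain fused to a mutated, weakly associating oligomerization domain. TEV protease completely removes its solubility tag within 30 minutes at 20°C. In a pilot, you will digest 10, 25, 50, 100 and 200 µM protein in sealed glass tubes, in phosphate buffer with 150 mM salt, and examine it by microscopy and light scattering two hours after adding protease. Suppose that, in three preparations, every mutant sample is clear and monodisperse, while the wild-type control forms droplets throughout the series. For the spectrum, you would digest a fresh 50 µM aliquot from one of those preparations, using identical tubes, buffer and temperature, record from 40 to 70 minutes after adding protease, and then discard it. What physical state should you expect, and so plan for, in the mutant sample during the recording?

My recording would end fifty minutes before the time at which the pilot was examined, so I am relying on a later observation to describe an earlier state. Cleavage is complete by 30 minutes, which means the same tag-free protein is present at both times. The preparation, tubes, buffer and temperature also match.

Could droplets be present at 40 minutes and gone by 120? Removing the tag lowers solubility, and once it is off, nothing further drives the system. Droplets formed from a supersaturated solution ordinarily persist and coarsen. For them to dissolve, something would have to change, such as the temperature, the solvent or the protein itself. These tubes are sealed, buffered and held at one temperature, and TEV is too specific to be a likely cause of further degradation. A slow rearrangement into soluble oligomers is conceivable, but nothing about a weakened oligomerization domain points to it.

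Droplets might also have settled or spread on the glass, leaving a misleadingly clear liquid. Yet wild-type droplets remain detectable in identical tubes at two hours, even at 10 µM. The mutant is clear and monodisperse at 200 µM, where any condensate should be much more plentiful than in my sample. Hidden droplets are therefore a poor explanation for a result repeated in three preparations, and I accept that the mutant is still dispersed at two hours.

Does that put 50 µM below the concentration needed for phase separation? It need not. A weakly associating protein may nucleate slowly, leaving a supersaturated solution clear for a long time, so the pilot leaves the eventual threshold undetermined. My spectrum, however, depends only on the state of the sample until 70 minutes, when I discard it. The same material at the same concentration, in identical tubes and buffer, remains clear fifty minutes beyond that. Whether it is truly stable or merely slow to condense, it will be in solution while I record.

Weak, reversible association could broaden some resonances, since monodisperse does not necessarily mean monomeric, but that would not constitute a second phase. I would plan for a clear solution of cleaved protein and acquire from 40 to 70 minutes, with no further pilot work.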